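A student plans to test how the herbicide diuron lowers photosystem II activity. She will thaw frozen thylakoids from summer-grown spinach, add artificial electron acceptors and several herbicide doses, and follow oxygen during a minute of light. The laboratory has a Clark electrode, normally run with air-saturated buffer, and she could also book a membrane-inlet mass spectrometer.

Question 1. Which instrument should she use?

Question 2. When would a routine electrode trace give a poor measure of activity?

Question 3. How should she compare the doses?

Answer 1. She should use the Clark electrode with its usual air-saturated buffer.

Answer 2. Freeze-thawed conifer thylakoids can consume oxygen in the light despite added acceptors, which hides production. That is why seasonal pine comparisons need nitrogen purging. Her thylakoids come from spinach, for which air-saturated buffer is adequate.

Answer 3. She should take each early linear slope, subtract the dark drift and divide by the amount of chlorophyll. She can then express each rate as a percentage of the herbicide-free control and read a decline as inhibition.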